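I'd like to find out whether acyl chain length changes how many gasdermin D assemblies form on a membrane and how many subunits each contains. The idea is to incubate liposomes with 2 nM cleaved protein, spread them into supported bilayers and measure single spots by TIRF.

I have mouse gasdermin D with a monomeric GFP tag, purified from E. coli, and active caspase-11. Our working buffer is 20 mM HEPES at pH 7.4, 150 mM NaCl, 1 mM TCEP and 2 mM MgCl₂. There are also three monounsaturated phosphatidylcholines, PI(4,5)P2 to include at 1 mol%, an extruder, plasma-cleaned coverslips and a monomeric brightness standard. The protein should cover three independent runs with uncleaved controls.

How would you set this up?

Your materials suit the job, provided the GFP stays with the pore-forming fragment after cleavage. The buffer needs a separate look, to see which ingredients still have a purpose once cleavage is over. Magnesium helps spreading, but the caspase no longer needs TCEP by then. One would expect a reductant to be harmless to a cytosolic protein, and only a small amount of experimental evidence on gasdermin D says otherwise. At about 2 nM protein, 1 mM TCEP, DTT or mercaptoethanol can leave far fewer spots on the membrane. The cause is unsettled and not every laboratory sees it, so begin by counting spots on one composition with and without TCEP.

Unless that shows no loss, dilute and incubate in reductant-free buffer, exchanging the digest if it would carry much over. Extrude each phosphatidylcholine with 1 mol% PI(4,5)P2 and incubate equal amounts with 2 nM protein from one digest for an hour, alongside uncleaved controls. Spread, rinse and image with the settings used for your standard. Across the three runs, compare spots per area first, then subunit numbers from initial brightness, allowing for dark GFP.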